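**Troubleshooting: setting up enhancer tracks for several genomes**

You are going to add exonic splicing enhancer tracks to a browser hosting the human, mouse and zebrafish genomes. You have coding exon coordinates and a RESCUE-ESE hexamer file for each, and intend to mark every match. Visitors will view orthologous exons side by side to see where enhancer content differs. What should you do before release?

A predicted enhancer list can conflict with the exon boundaries of the very species it was made for. The zebrafish hexamers prefer amino acids that are disfavoured near zebrafish boundaries, despite the mammal-like trends there. A single track per genome could therefore display list differences as species differences.

**Diagnosis.** Count bases by subset. Roughly nine-tenths of zebrafish hexamers are missing from the human list and are about 40% C and 20% A, while the shared ones are about half A.

Next, correlate each amino acid's usage with distance by Spearman's method, over codons 2 to 34 from each end, splitting sixfold amino acids and counting no codon twice. Score its representation across hexamer frames as (observed − expected) / standard deviation, using random sets at genomic codon frequencies. Rank-correlate the two. Human and mouse give about −0.5, whereas a positive or near-zero value signals disagreement.

**Action.** Retain the zebrafish track, as its motifs may be real enhancers. Add a common track to all three genomes, trying the human list first, and label species differences that change between tracks as unresolved.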